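A signal that can leave its source will give credit to the wrong place. Consider enzymes selected inside liposomes, tiny membrane bubbles, where each active enzyme makes a nucleotide needed to copy its own gene. Inactive genes in neighboring bubbles get copied too, probably because the nucleotide leaks. Any readout that assumes a small molecule stays home is open to this error.

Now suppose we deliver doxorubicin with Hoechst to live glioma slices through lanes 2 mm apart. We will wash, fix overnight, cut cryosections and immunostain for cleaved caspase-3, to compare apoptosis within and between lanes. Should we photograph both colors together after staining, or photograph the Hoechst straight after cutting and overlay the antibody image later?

We too are trusting a small molecule to stay home, and wherever it strays we will infer delivery. Hoechst is our nucleotide, and the nuclei between lanes are our neighboring bubbles. The lanes would widen or vanish, and we would count barely exposed tissue as treated.

What the liposomes can't tell you is when this happens. Hoechst can stay localized through fixation and cutting, then reach all nuclei once the section is wetted, probably because residual dye enters cells that are now permeable. So take two pictures. Air-dry the sections in the dark and image them without buffer, mountant or coverslip. Then immunostain, align the images by edges and holes, and take the lane positions from the dry one.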